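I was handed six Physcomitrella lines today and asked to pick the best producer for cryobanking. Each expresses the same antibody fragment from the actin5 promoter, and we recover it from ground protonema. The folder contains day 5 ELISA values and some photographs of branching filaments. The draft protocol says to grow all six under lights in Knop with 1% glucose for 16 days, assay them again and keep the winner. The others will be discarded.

I should take the glucose out before ranking anything. In lit moss using actin5, that much sugar can remove around nine tenths of the product in a couple of weeks, without a useful gain in tissue. I could end up comparing six signals near background and throwing away our best line. Switching to sucrose would carry the same risk.

Can the folder settle it? Day 5 is too early to reveal a late loss. The photographs cannot help either, because caulonema appears both with sugar, which depresses product, and with auxin, which can boost it.

I will use sugar-free Knop with microelements and 1 g/L MES at pH 5.5, inoculated at about 100 mg dry weight per litre. Each line gets three untreated flasks and three with 10 µM 1-naphthaleneacetic acid. I will sample through day 16, multiply fragment per gram by harvested fresh weight, and bank the line with the highest peak total.

The sugar effect is not established across lines. If anyone wants glucose back, it must beat sugar-free controls at harvest.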